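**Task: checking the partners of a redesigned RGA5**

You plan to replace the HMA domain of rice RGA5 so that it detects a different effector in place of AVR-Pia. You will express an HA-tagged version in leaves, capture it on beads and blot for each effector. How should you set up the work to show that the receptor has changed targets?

**What to notice.** Your bait retains everything outside the HMA domain, and AVR-Pia associates with RGA5 lacking that domain without triggering a response. Its band could therefore survive a successful swap. Whether it does with your replacement needs checking.

**Procedure.**

1. Clone HMA-deleted RGA5 alongside the chimera.
2. Test both effectors at matched inputs with wild type, chimera, deletion and an unrelated HA-tagged protein.
3. Score cell death with the helper RGA4 and each effector. Include the receptor pair without effector to detect autoactivity, and confirm that AVR-Pia activates the wild-type pair.
4. Compare those scores with binding to the purified replacement domain.

**Reading the AVR-Pia lanes.** A band with the unrelated protein indicates background sticking. With that lane clear, similar chimera and deletion bands show that the rest of RGA5 is sufficient. A band that is stronger with the chimera, or unique to it, suggests either the new domain or a misfolded deletion.

**Action.** Accept the redesign as switched when the new effector activates it and AVR-Pia does not, even if AVR-Pia still comes down.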